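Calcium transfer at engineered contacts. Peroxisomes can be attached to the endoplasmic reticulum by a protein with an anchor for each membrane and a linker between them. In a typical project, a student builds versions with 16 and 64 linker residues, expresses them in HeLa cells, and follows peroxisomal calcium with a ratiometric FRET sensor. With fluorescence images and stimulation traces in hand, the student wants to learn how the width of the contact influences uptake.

Compare the tethers in cells depleted of the native tether ACBD5 as well as in cells that retain it. Two constructs can both enhance uptake in normal cells yet differ in their ability to replace lost contacts. Include a non-bridging control in each background. Introduce ACBD5 or control siRNA 72 hours ahead of imaging, and the tether and sensor plasmids 24 hours ahead.

Establish depletion by immunoblotting and detachment by tracking. At 50 ms per frame, expect mean peroxisome speed to increase on the order of 100 nm/s. Track resting cells, since stimulation slows the organelles.

The other essential control is localization. One linker may leave much of the protein diffuse, while another targets well and gathers peroxisomes near the nucleus, where the ER may behave differently. Equal expression therefore does not isolate width. For every cell, quantify the proportion of tether on peroxisomes and how far they lie from the nucleus. Match the constructs within their common range of peroxisomal tether intensity.

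Evoke ER release with 100 µM histamine in calcium-free buffer. Once the signal recovers, supply 1 mM calcium to examine entry across the plasma membrane. Losing ACBD5 should mainly diminish the first response. Tabulate the preceding baseline, the peak and their difference, because a tether that lowers the resting ratio can enlarge the rise without raising the peak. Make the same recordings with a cytosolic sensor.

Fit a model containing tether, depletion and their interaction, with independent transfections as the replicates. Test the interaction itself, and ask whether differences remain at similar targeting and position. Describe them as construct effects unless electron microscopy demonstrates different gaps and the groups are comparable in targeting, position, contact extent and cytosolic response.

This procedure rests on narrow evidence, and the benefit of matching is untested, so begin with a pilot. Linker rigidity and exclusion of channels from tight gaps remain possible explanations, and no best width has been established.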